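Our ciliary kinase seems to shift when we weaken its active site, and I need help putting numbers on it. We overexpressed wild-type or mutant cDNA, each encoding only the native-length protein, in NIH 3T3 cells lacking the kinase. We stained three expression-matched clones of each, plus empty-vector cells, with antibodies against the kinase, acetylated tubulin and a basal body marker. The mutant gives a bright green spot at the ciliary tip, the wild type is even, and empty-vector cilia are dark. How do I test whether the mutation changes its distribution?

You can make the direct comparison with the images you have. Accumulation of an overproduced mutant needs an extra control when the protein is fused to a fluorescent tag, because weak association between tags can retain it wherever it becomes concentrated. Your proteins carry no tag. Their fluorescence comes from antibodies applied after fixation, so there is nothing to swap.

1. Code the files so that the person measuring does not know the genotype. Use images taken with identical settings and without saturated pixels, and select intact cilia in the tubulin channel.

2. Trace each cilium from the basal body to its far end, and plot kinase intensity along the trace. Record ciliary length too, since the mutation may change it.

3. Define a tip region of fixed length and a shaft region that excludes both tip and base. Measure background beside each cilium, applying the same rules throughout.

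4. Using mean intensities, calculate (tip − background)/(shaft − background). A value near one means no enrichment. Flag cilia whose shaft signal barely exceeds background, because their ratios will be unstable.

5. Summarize each clone separately, and compare genotypes with clones as the replicates. Show all six clone values and report the difference with its uncertainty. Many cilia from one clone do not substitute for independent clones.

6. Inspect tip and shaft intensities separately, to see whether a higher ratio reflects a brighter tip, a dimmer shaft or both.

If the mutant's enrichment clearly exceeds the variation between clones, conclude that the mutation changes the kinase's distribution at this expression level. You can then investigate delivery, retention and retrieval, starting with a stain for a transport protein such as IFT88 to see whether the machinery collects at the tip as well.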